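A leaf with no bioplastic in it seems to prove that its engineered pathway is broken. Yet Nicotiana leaves making PHB in the cytosol can test blank at days three to five, when fluorescent reporters peak, and positive at day thirteen after re-infiltration. The polymer is probably just slow to build up.

Blood-brain barrier layers grown from mouse stem cells invite a similar misreading. Tested after two days, as many human layers are, they leak. Given about a week they tighten, although the delay is unexplained. Each system is being held to another's clock.

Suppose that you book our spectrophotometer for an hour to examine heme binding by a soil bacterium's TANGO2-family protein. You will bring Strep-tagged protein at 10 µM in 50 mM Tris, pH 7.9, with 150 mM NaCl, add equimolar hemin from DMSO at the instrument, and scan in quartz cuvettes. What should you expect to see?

A standard slot fixes the endpoint without regard to the sample's pace, and anything slower goes down as inactive. Here the booking is the early harvest, and bound heme the product still to come. You may well see little beyond free hemin, even if your protein is a binder.

Such a protein can require more than four hours to show a Soret peak near 412 nm. There is also a chemical factor that the comparisons would not reveal: DTT makes the peak arrive earlier and grow larger. The reason is uncertain, and the timing is known mainly from one homolog.

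We therefore ask you to book six hours. Bring matched reactions with and without 5 mM fresh DTT, plus hemin-only and protein-only controls for both. Hold them at 20 °C in darkness, and scan from 300 to 600 nm on mixing, at 30 minutes and then hourly. Inspect the control-subtracted spectra for a growing peak before you book a titration or report no binding.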